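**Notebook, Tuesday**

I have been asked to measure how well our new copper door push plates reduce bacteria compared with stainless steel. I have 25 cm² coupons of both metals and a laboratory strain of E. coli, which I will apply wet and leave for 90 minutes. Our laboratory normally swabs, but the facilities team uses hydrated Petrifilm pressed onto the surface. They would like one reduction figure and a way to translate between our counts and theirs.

The usual approach would be to swab everything and allow a factor of two or three for cells stuck in the tip, but that could be wrong by orders of magnitude. Although the methods nearly agree on steel, film pressed onto copper can give 100–1,000 times more colonies. Copper-injured cells probably recover on the gel, whereas rubbing and vortexing finish them off. I therefore need to measure the gap on the copper itself.

1. I will prepare replicate coupons in four groups, covering both metals and both methods. Each coupon gets sampled once, with the same area, exposure time, medium and incubation.
2. I will plate all the liquid from the copper swabs, since a few hundred film colonies could correspond to none by swab. A pilot will help me find countable loads for steel.
3. For each metal, I will calculate G = mean log10(contact count) − mean log10(swab count), using counts per coupon. G(copper) − G(steel) then estimates the part specific to copper.
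4. I will record blank swabs as below detection, substitute the detection limit and label the resulting gap a lower bound.
5. I will calculate efficacy separately for each method as mean log10(steel count) − mean log10(copper count). I expect the film to make copper look less effective.
6. As a check, I will split an extra swab's liquid between film and agar, although the medium is unlikely to explain much. A large G on steel would point me to a collection problem.

Facilities will get two labelled reduction figures, never an average. The swab figure is closer to a standard efficacy test, and the film figure accounts for more recoverable cells. If the gap is measurable and consistent, 10^G(copper) gives a conversion for this product under these conditions. The evidence comes from short laboratory exposures, and real doors carrying spores or fresh deposits may show smaller gaps, so I will check there before converting their routine counts.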